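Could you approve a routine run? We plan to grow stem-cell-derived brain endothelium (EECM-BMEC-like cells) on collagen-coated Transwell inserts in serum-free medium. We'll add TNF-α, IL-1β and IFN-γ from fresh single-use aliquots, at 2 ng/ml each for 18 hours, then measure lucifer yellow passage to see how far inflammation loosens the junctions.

Most people would ask whether the cytokines are still active, but fresh aliquots cover that. My concern is a long, strong treatment of the very cells your assay needs intact. Damage builds with exposure and can pass for the intended response. Barium chloride, injected to rouse muscle stem cells, also kills many, so larger injections make activation look slower. In your inserts, dye passing through vacated patches would exaggerate junctional loosening.

On serum-free membrane chips, these cells are activated overnight by just 10 pg/ml of each cytokine. Most barriers fail at 25, and cells are lost at 50 to 100. Inserts may differ, but I suspect you are far too high. First pilot 0, 1, 10, 25, 50 and 100 pg/ml for 18 hours. Check coverage, nuclear counts and junctional staining, and interpret leakage only where the layer remains complete.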